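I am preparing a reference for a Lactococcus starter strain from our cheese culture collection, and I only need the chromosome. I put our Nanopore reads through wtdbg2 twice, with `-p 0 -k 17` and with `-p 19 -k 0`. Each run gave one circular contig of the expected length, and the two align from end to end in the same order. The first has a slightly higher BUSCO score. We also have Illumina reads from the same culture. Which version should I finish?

Take the higher-scoring chromosome and polish it, first with the Nanopore reads and then with the Illumina reads. Ordinary and homopolymer-compressed seeds can leave gaps in different places, and merging the runs helps when one supplies genes or joins that the other lacks. Your contigs are both closed and cover the same sequence, so neither has a gap for the other to fill. The small BUSCO difference most likely reflects consensus errors, which polishing should largely remove. Rerun BUSCO afterwards, confirm that reads span the circular junction, and proceed to annotation.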